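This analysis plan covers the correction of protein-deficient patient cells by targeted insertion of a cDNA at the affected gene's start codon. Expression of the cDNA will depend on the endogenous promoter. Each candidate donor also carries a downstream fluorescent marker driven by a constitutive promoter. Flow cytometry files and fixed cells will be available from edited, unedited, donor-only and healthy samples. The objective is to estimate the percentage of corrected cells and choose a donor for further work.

The primary endpoint will be the background-corrected fraction staining for the protein, with intensity compared against healthy cells. Fluorescence alone is insufficient, because an independently driven marker can be bright while the neighbouring cDNA is silent, despite an intervening polyA. Evidence for this is limited to one locus, so each donor will be tested. The marker will be accepted only if the protein-positive fraction divided by the marker-positive fraction is near one. Donors that integrate correctly without producing protein will be rebuilt as stop-free cDNA, P2A and marker, with no internal promoter, and retested.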